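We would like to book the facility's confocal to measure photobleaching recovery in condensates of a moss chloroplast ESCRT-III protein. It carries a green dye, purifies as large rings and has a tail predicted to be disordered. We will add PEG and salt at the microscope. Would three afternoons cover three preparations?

That depends on having droplets to bleach, and you are starting from subunits already bound to one another. Such binding can immobilise flexible regions, which is probably why some assemblies clump under crowding although their free parts condense.

A bacterial relative behaves this way, so I suspect your rings might. You could spend three afternoons bleaching aggregates and wrongly report a solid condensate.

Please book one pilot hour first, with the rings dissociated before PEG and salt go in. Use light scattering and circular dichroism to find the lowest urea concentration that separates them but leaves the core folded, and keep it in the final sample. The bacterial value, 3 M, is only a guide, and the method is unsuitable if the core unfolds first. Bring an assembly-defective mutant without urea as a cross-check. If both give spheres, book the afternoons and bleach the mutant.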